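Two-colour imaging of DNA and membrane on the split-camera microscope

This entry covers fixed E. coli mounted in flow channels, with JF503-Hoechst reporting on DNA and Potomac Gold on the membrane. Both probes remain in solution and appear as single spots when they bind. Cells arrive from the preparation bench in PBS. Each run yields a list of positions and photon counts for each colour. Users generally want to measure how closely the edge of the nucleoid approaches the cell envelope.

The most important step is replacing the PBS. Neither probe needs a switching buffer, which makes PBS look sufficient, but both are brighter in Tris with cysteamine (MEA).

1. Permeabilise with 0.5% Triton X-100 for 45–60 minutes and wash, so that the probe can reach the DNA. Check that the membrane outline is still usable.
2. Make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl. Adjust to pH 8.0 last, because MEA can shift the pH. No oxygen scavenger is required. Do not omit MEA for fear of dark states, since the DNA probe's binding times remain similar. Expect its localisation error to be about a third smaller than in PBS.
3. Flow in JF503-Hoechst at 400 pM and raise it towards 800 pM, stopping before spots overlap. The best level varies with growth and preparation. Titrate the membrane probe separately.
4. Acquire 10,000–15,000 frames in HILO at 1–5 kW/cm². Use 20–30 ms exposures to suit DNA binding events of about 20–50 ms.
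5. When first setting up, record the same cells in PBS and in the MEA buffer at identical settings, with at least three washes between them. This keeps differences between cells out of the comparison.
6. Compare photons per frame and nearest-neighbour (NeNA) precision in each channel before merging, because merging pools photons across frames.
7. Compare event durations and plot localisation rate against time. Shortened events could signal induced blinking, and the rate should stay level.
8. Merge consecutive localisations and register the two channels before measuring distances, since any colour offset would bias the gap.

If the strain carries PAmCherry for PALM, substitute thiol-free 150 mM Tris at pH 8.0, as reducing buffers can impair the protein. The gain is established only for the complete recipe in fixed E. coli, so do not assume it for other dyes or living cells.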